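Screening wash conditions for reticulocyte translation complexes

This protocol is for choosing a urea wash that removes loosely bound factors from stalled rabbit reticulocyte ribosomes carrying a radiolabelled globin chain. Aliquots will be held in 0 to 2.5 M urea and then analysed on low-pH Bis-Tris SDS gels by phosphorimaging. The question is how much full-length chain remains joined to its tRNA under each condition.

Peptidyl-tRNA can carry a memory of urea treatment through an SDS gel. With SecM-stalled E. coli FLN5 complexes, it runs lower after intermediate concentrations, and removing the tRNA abolishes the shift. Whether reticulocyte complexes share this behaviour needs checking before a lower band is counted as degraded.

1. After incubation, treat half of each aliquot with RNase A to provide a free-chain reference.
2. Load both halves together for every concentration. The untreated half is essential because digestion hides which chains were tRNA-bound.
3. Verify that untreated bands lie above treated ones. If not, suspect failed digestion or earlier tRNA loss.
4. Inspect the treated bands. Unevenness points to incomplete digestion, proteolysis or gel distortion.
5. Assign a dip found only in untreated lanes to the tRNA. This detects the shift without proving the tRNA or ribosome intact.
6. Calculate bound / (bound + free) from untreated lanes. Use ordinary boxes if both sets are level, and follow the band lane by lane if it dips, so that displaced signal is counted.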